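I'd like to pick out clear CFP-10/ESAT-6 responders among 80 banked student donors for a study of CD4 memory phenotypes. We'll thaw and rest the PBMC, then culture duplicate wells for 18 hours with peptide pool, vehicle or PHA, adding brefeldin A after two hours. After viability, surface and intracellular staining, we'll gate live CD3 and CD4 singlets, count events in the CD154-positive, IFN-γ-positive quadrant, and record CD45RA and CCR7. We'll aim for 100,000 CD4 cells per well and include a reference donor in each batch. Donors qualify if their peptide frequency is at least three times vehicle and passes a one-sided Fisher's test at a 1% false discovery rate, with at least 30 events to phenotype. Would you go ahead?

Your design suits the aim of finding clear responders. BCG vaccination should not confuse the result, because the vaccine lacks both CFP-10 and ESAT-6. A few environmental mycobacteria carry related proteins, but they are unlikely to account for many strong responses. Brefeldin A keeps new CD154 from reaching the surface, which would matter with surface detection alone, but your intracellular step can capture it alongside IFN-γ. Peptides need little processing, so two hours before the block is enough, and sixteen hours of brefeldin is usually tolerated by rested cells.

Small counts could make a threefold increase meaningless, but your criteria cover one another. With duplicates pooled to about 200,000 CD4 cells, 30 events represent 0.015%, and double-positive background is normally well below that. Fisher's test handles counting noise, the ratio rejects modest increases over a high background, and the event minimum stops a nearly empty vehicle gate from qualifying a trivial response. PHA and the reference donor should expose unresponsive samples and poor batches.

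Thirty events give only a coarse phenotype, with uncertainty approaching twenty percentage points either way for a subset near 50%. That is enough to recognise a strongly dominant subset, and better responders will supply more. CCR7 can shift during stimulation, and the gate omits specific cells that make no IFN-γ, so the phenotypes describe stimulated IFN-γ producers. Neither point undermines the selection of donors. What I cannot predict is the yield, since students from a low-incidence setting may include only a handful of sensitised people. That would reflect the cohort, and looser thresholds would mostly add doubtful responders.

Yes, I would go ahead as you have written it.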